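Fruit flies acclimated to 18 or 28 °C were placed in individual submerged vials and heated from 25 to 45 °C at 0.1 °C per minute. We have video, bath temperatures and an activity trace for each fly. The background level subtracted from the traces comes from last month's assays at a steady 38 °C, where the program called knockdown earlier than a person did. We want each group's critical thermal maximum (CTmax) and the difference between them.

An activity trace is the sum of animal movement and imaging noise, and its last value above a threshold can come from either.

Let coma begin at time C, the last detected real movement occur at M, and the last false detection occur at F. The program returns max(M, F). At ramp rate r, it follows that

CTmax error = r × [max(M, F) − C].

Missed twitches put M before C, which explains early knockdown scores. Once F exceeds C, however, M drops out entirely. A bubble twenty minutes after coma adds 2 °C here, however many twitches were missed. Long recordings in warming water plausibly contain artifacts that a static threshold never allowed for, so report overestimation as the likelier bias until you have validated the ramp. The cause is inferred and the evidence is narrow, so no standard correction exists.

Each step follows from the equation.

1. To control F, estimate noise for each species and assay. Film dead flies or empty vials through the entire ramp, see whether their signal rises with temperature, and take its maximum as the threshold.
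2. Sum activity in bins of about 15 seconds, for controls and live flies alike. Subtract the threshold and set negative values to zero.
3. To locate C roughly, plot activity against measured temperature. Expect a peak and then collapse, and watch the video of any endpoint well beyond it. Tightly grouped endpoints may mark a shared artifact or the recording's end.
4. To measure the error, hand-score a subset from every assay and acclimation group. Calculate automated minus manual values, and test for method effects and method-by-treatment interactions. An error common to both groups cancels in their difference, so rankings often survive.
5. To depend less on tiny signals, score the last midline crossing, using the same body point for software and observer. Report how many flies never cross.
6. Compare total distance moved. Like crossings, it may expose acclimation effects that last movement hides.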